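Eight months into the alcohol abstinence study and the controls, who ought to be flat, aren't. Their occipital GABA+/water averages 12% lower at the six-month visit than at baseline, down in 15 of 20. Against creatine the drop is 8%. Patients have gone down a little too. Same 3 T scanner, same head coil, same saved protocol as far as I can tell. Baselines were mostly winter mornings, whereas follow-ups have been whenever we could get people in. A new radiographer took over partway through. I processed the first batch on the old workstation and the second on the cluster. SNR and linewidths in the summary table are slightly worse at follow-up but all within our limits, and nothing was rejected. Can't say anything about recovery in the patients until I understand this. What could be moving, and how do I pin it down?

My best bet is frequency drift. Morning baselines probably caught a cool scanner, while follow-ups may come after fMRI or diffusion. First, though, rerun both visits from raw data in one software environment, since that is the cheapest cause to exclude.

1. Gradient heating shifts the field, moving the editing pulses off target and altering both GABA editing and macromolecule co-editing. It also fits the poorer linewidths, and can pass routine limits. Plot each scan's uncorrected water or creatine frequency across transients, then plot each control's GABA+ change against their change in mean offset. Check the booking log for preceding scans. Alignment repairs subtraction errors but cannot restore lost editing.

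2. Processing may differ in version, defaults, tissue correction or export format. If the rerun removes the drop, you have your answer, and should freeze that pipeline in a container.

3. The new radiographer may place, shim or pad differently. Compare voxel overlap and tissue fractions, and look for a step at the handover. Extra CSF lowers uncorrected GABA+/water but largely cancels against creatine, so it could explain the gap between 12% and 8%. Apply tissue correction and place future voxels from baseline screenshots.

4. A service or upgrade may have altered the sequence under the same protocol name. Compare headers for software version, timings, editing pulses and water reference settings, and plot values by date. A step would need a scanner-period term in the analysis.

Your figures imply that creatine/water also fell about 4%, which editing efficiency wouldn't explain, so there may be two causes. Season or time of day is a less likely biological explanation.

If it remains unclear, scan a phantom and three or four volunteers on a cool scanner and again after diffusion, then compare operators separately.

From now on, book before heavy gradient work and enable frequency updating if available. For existing data, test recovery as the group-by-visit interaction, adjusting for frequency offset and tissue composition, after checking that both groups had similar slots and operators.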